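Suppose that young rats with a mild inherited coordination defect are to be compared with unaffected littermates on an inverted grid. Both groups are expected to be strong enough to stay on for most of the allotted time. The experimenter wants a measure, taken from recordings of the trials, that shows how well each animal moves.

Latency records only when holding ends, so a motionless animal can tie with an agile one. Assume that freeing the hindlimbs while the forepaws hold takes skill. Releases then rise with ability, and penalizing them reverses the ranking. That assumption is a likely explanation in mice, where healthy controls release far more and pause less than 16-week-old woozy mutants, but needs checking in rats. Therefore, score releases and immobility blind, separately from latency. Read releases as better and immobility as worse if, within each genotype, they accompany fewer and more beam missteps, respectively.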